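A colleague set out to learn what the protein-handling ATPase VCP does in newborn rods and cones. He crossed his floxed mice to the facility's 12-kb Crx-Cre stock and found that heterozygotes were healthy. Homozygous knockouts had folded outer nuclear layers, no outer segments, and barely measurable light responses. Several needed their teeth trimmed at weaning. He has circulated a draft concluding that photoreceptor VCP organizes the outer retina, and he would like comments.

The draft would credit photoreceptors with a layering defect that may originate elsewhere. This stock also removes floxed genes from pigment epithelium and some brain regions, and VCP is essential there too. The dental problem is a warning of that broader deletion. Healthy heterozygotes offer no reassurance, because their remaining allele can protect every affected tissue.

The decisive revision is to repeat the cross with the 219-kb BAC-Crx-Cre. He should verify its identity, then map its activity with tdTomato, looking for positive photoreceptors, negative epithelium, and any bipolar signal. Knockouts and Cre-negative floxed siblings need VCP staining on sections, followed by light and electron microscopy at nine days of age. Light responses should be measured around fifteen days and histology repeated around seventeen, with weight and teeth monitored throughout.

Outer segment failure may well persist while the folds disappear. He should claim only the defects that survive the change. Blaming the folds specifically on the epithelium would require deleting Vcp there alone, since Cre onset and efficiency might also matter.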